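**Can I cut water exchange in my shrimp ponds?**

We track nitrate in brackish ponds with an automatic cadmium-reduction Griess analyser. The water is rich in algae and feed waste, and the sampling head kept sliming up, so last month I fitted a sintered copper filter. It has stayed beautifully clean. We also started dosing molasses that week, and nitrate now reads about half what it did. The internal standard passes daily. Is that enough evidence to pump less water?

Not yet, because your new filter could produce that whole drop. In salty water, thiols from organic matter seem to hold leached copper as Cu(I), which attacks the diazonium compound needed to make the pink colour. Your internal standard never touches the filter.

That explanation is unconfirmed, and ponds may differ from estuaries, so check your own water:

1. Sample one fresh bucket alternately through the copper head and a wholly plastic one, several times, allowing the normal idle period.
2. Calculate the percentage error as 100 × (copper/plastic − 1). A deficit beyond the variation between repeats implicates the filter.
3. Repeat with your freshest and saltiest ponds.

Don't substitute clean standards or a copper sulfate spike, since cadmium instruments can pass both while misreading real water. Nitrate in artificial seawater with 8 mg/L glutathione is a more revealing challenge.

I would switch to plastic-housed 0.45 µm polyethersulfone filters and swap them often. Treat last month's numbers as doubtful, and base pumping decisions on bottles dipped well away from the copper.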